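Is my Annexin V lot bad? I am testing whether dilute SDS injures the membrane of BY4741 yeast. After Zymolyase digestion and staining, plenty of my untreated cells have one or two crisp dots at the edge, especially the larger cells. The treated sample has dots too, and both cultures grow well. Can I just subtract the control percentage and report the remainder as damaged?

**Best answer:** Your reagent is probably fine. Larger cells tend to be mothers, whose bud scars can bind Annexin V. Subtraction overlooks wounds on those already positive cells.

Add Calcofluor white and count cells having a dot away from the ring-shaped scars. Dots on solid chitin spots count, because wounds collect chitin. The evidence is sparse, so confirm that your control dots sit on rings.

If you cross-check with DAPI, run both cultures undigested, with and without 20 mM EGTA. Otherwise, fast calcium-dependent repair may conceal most wounds.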